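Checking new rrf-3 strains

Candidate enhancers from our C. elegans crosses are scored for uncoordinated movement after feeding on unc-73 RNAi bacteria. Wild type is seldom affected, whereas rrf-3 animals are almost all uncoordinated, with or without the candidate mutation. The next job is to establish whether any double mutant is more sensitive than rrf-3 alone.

1. **Blend equally dense RNAi and vector cultures to 100%, 85%, 75%, 67% and 50% RNAi.** An almost universal phenotype can lie just above a sharp threshold, and halving straight away may jump past every useful dose.

2. **Keep the richest blend leaving about 5–20% of rrf-3 uncoordinated.** A baseline near the floor is enough to reveal an increase.

3. **Score doubles and both singles together on that blend.** Slight batch differences could mimic enhancement.

4. **Dilute further only if the 50% blend still affects most animals.** This range is lightly tested, so trust your own counts.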